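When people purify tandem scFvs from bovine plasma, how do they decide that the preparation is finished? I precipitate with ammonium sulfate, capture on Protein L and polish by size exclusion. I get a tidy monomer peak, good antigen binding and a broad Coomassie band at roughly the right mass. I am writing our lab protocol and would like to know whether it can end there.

Add Protein G between capture and sizing, and keep the flow-through. Having no Fc is what makes this useful: your fragment passes while bovine IgG sticks. Check recovery to confirm that yours does pass.

Although charts list bovine immunoglobulins as nonbinders, plasma can leave IgG, albumin–product complexes and kappa chains in Protein L eluates. The kappa species, around 50 kDa, can share your tidy peak even after Protein G. Before pooling, silver-stain about 500 ng per fraction on nonreducing 8% gels, blot for albumin, and choose the cleanest monomer fractions.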